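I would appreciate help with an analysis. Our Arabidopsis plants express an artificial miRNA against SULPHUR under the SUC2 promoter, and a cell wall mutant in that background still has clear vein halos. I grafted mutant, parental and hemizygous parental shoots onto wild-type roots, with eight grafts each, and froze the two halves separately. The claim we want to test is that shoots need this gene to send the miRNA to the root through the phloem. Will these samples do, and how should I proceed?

The miRNA in your rootstocks was made in the scion's companion cells, entered sieve elements mostly through primary plasmodesmata, and travelled down with the sap. That route becomes a problem when someone reads SUC2 halos as a test of cell-to-cell spread, because it can mask defects in secondary plasmodesmata. An epidermal ATML1 reporter is then the better tool. Your claim concerns the phloem route itself, so SUC2 is appropriate and your samples will do.

1. Check your harvest records, and exclude grafts with failed unions or roots growing from the scion. Such roots carry the transgene and could imitate transport.
2. Extract small RNA from each half, keeping the pairs matched. Include non-transgenic tissue to define background.
3. Quantify the artificial miRNA within the linear range of your assay, normalising to a reference that is stable across your genotypes.
4. For each graft, calculate transmission as rootstock miRNA divided by scion miRNA. This is the key number, since a shoot containing less can deliver less even when transport is normal.
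5. Compare mutant and parental ratios, treating each graft as one replicate, and report the difference with a confidence interval.
6. Use the hemizygous shoots to see how the ratio behaves when only the supply is reduced. I would expect little change.

If the mutant ratio falls clearly below both controls, you have evidence that the gene contributes to shoot-to-root delivery, even if total abundance is also down. If it matches them with a reasonably narrow interval, report that the shoot does not detectably need the gene for this transport under your conditions. A wide interval means that you need more grafts.

Word the conclusion in terms of delivery from shoot to root, as you did in your message, and go ahead with the extractions.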